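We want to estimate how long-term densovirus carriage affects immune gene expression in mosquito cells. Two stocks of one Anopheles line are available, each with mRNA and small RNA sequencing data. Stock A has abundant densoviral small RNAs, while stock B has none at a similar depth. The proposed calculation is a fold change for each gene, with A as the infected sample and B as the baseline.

First test both stocks for densovirus by PCR or RT-PCR, because the baseline may be infected too. The reason follows from how reads arise. Approximately,

expected viral reads = N × pV / (H + pV),

where N is sequencing depth, V is viral material per cell, p is the small RNA yield per unit of that material, and H is host small RNA per cell.

The count vanishes when either V or p is zero. Since p can be essentially zero in one stock and substantial in its sister, A cannot calibrate B. Raising N multiplies zero, and good host reads say nothing about p.

We therefore need a measurement independent of p. Amplify two viral regions and a host control from random-primed cDNA, comparing untreated, DNase-treated and RNase-treated total RNA. DNase-resistant signal requiring reverse transcriptase means transcripts, and RNase-resistant signal means DNA. Require concordant amplicons, placed outside any narrow piRNA-producing segment that could be integrated.

Proceed only if A is confirmed positive and B gives a controlled negative. If both are positive, the fold changes compare two infected cultures.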